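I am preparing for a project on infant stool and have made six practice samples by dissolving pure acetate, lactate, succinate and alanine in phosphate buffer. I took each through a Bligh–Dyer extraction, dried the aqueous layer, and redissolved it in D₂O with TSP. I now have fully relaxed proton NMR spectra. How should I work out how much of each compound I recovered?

An NMR integral counts everything beneath a peak, including any broad background. In real stool extracts, such background probably comes from macromolecules and calls for ultrafiltration or baseline subtraction tuned against filtered aliquots. Your mixtures contain only pure small molecules, so integrate as usual.

After routine phasing and baseline adjustment, calculate concentration as TSP concentration × (peak area/TSP area) × (9/number of protons in the peak). Multiply by the final volume, allow for any aqueous layer left behind, and divide by the amount originally added to obtain recovery.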